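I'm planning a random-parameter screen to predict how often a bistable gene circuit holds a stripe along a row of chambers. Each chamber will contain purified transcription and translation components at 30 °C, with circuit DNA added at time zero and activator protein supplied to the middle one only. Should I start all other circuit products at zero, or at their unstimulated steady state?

Blank starting values in a circuit with memory are worth questioning. When a regulator is already present in reality but has to accumulate in the model, its targets get a spell of freedom that can flip them for good. In fly segment polarity models, zeroing the already expressed ci and ptc products lets en fire before its repressor appears, so workable parameter sets fail.

That error requires something to have been there beforehand. Your mixture is purified, and it has no circuit DNA until the clock starts, so the only circuit product present is the activator you supply. Any race between activation and repression will take place in the chambers too. A steady-state start would give the repressors a lead that they won't have on the bench.

Use the zeros. Set the DNA and the middle chamber's activator to the concentrations you will load, and run the screen.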